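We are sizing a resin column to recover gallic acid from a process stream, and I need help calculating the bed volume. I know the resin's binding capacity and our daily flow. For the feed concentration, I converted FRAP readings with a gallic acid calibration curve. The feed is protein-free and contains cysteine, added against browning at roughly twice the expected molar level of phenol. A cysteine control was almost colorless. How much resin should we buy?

Remeasure the feed first, or you may buy twice what you need. Despite that pale control, twofold thiol can about double a phenol's FRAP reading, and nearly quintuple some. Recycling arithmetic can understate this bias. Add 2.5 equivalents of mercury(II) acetate, relative to cysteine, to laboratory aliquots before the reagent, and dispose of them as highly toxic waste. Process streams are untested, so check recovery of a gallic acid spike. Then divide the corrected load per cycle by the working capacity per liter of resin. CUPRAC would give an additive total that includes cysteine.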